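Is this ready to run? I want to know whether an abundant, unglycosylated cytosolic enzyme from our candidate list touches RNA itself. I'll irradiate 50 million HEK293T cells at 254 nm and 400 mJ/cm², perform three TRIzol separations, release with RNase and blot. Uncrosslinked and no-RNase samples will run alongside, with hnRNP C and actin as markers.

The common fear is that sugars will take a protein to the interphase without RNA, but your enzyme has none.

You do rely on a low-yield capture, which can hide real targets when a broad search starts from little material. UV probably links only a small part of the bound protein, and in such searches 0.1% formaldehyde for 10 minutes recovers much more.

You, however, have one abundant candidate, a full-sized preparation and a question about direct contact. Formaldehyde can retain indirect partners, so its extra signal could not answer you. This is the job UV is kept for. Run it as written, and look for a band that depends on both irradiation and RNase.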